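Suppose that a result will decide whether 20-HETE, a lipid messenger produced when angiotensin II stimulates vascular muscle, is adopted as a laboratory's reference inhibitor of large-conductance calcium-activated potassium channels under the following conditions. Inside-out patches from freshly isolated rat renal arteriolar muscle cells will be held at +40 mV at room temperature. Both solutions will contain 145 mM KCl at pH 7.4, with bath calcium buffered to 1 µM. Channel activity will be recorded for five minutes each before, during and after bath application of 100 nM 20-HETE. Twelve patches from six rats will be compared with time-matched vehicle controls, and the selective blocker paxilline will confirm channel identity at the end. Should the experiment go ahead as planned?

Pulling a patch off the cell keeps the channel and its immediate membrane partners but removes ATP and soluble signalling proteins. That is harmless for a blocker such as paxilline, which binds the channel directly. However, 20-HETE acts in vascular muscle largely through kinase pathways, including protein kinase C and tyrosine kinases. Without cytosol or ATP, those routes should stop working, so there is a real chance of little inhibition even if the compound works well in intact cells. A direct effect on the channel or nearby lipid remains possible.

Would a negative result mislead, though? The decision is whether to adopt 20-HETE as a reference inhibitor under these very conditions. If it needs machinery that excised patches lack, it is unsuitable for that job, and rejecting it would be correct. Cell-attached recordings would address its physiological action, but they would not change this choice.

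I next wonder whether the channels will be active enough to reveal a fall. Symmetrical potassium puts reversal near zero, so a channel of about 250 pS carries roughly 10 pA at +40 mV, which is easily resolved. With 1 µM calcium, smooth muscle channels should open often enough for five minutes to give a good estimate, and paxilline will establish their identity.

Activity can run down after excision and imitate inhibition, but the time-matched vehicle patches measure that drift along with any solvent effect. Washout then tests reversibility, and slow recovery from a lipid would itself be relevant to its usefulness. Patches from one rat are not fully independent, yet six animals, with each patch serving as its own baseline, should reveal the large, consistent effect required of a reference compound.

Yes, the experiment should go ahead as planned. I am doubtful that 20-HETE will inhibit strongly in excised patches, but fairly confident that either outcome will correctly settle whether it suits this use at 100 nM.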